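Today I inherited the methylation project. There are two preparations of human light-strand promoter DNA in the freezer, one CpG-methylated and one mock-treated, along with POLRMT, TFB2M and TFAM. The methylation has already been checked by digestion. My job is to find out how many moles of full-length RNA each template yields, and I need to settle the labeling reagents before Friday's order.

An end-labeled primer gives me one label per RNA, but which primer? The transcript opens with the same base three times. My instinct is to use a dinucleotide, or to span +2 to +4 so that a different base fixes the register. Both would probably understate my yields. The dinucleotide slips or takes on the +4 nucleotide early and goes nowhere, while the shifted trimer is a poor primer. The homopolymer is actually the one that extends well and in register. I will use the +1 to +3 RNA trinucleotide, carrying a labeled 5′ phosphate, on both templates.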